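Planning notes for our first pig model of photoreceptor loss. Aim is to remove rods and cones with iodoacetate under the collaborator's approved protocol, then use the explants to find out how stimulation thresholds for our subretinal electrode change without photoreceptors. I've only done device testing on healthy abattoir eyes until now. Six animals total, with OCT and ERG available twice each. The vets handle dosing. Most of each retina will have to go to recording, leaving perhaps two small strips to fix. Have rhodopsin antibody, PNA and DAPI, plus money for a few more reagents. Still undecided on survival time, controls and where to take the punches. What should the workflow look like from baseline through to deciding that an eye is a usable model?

I'll plan on four treated pigs and two vehicle controls, surviving about six weeks. Systemic iodoacetate affects both eyes, so fellow eyes can't be controls and the animal is my replicate. Cones often survive, especially in the visual streak, so I'll finish one pig first and review with the collaborator.

Beforehand, I'll rehearse recording and staining on abattoir eyes, and buy pig-validated cone arrestin, PKC alpha and RBPMS antibodies. Cone arrestin comes first because PNA can miss cones that have lost their segments.

OCT and dark- and light-adapted ERG go at baseline and just before termination. Using the OCT map, I'll take punches from the streak and the most depleted midperiphery, match locations in controls, and transfer them straight into oxygenated Ames' medium. One strip beside each region gets 30 to 60 minutes in 4% paraformaldehyde. I'll test light responses before stimulating, then fix the recorded punches too.

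An eye is usable if the sampled regions lack an outer nuclear layer, rod and cone staining, and photoreceptor-driven responses, but retain bipolar cells and spiking ganglion cells. A flat ERG alone can't exclude dormant cones. I'll score this blind to thresholds. If cones persist, I'll call the model rod-depleted and analyze thresholds against local cone survival.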